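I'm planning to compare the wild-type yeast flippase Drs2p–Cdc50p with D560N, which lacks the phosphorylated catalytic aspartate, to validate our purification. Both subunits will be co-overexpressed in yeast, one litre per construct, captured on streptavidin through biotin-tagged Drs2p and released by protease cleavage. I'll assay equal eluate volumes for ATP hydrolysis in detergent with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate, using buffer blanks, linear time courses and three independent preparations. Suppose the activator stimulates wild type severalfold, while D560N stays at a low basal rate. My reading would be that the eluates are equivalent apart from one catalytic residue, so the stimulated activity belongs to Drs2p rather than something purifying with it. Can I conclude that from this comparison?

Your assay registers ATP hydrolysis by everything in the volume of eluate you add. Buffer blanks account for spontaneous breakdown, linear time courses address depletion and decay, and three preparations show reproducibility. Stimulation by phosphatidylinositol-4-phosphate is what Drs2p should show, although a lipid-sensitive contaminant could also respond.

A contaminant that binds the resin independently of Drs2p should appear in both eluates, so your mutant argues well against that. One that travels with Drs2p–Cdc50p is different, because its amount would follow the amount of complex recovered. D560N excludes it only if a comparable amount of mutant complex reaches the assay.

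Nothing you describe establishes that. Equal culture and eluate volumes don't ensure equal protein, and even a conservative catalytic substitution can change expression, stability or association with Cdc50p. That association can depend on the pump's conformation, which preventing phosphorylation restricts. If D560N were recovered at a fifth of the wild-type level, any accompanying ATPase could fall fivefold too, leaving a low rate whose stimulation is lost in the background. An eluate containing almost no complex would look just like one containing a properly purified, inactive pump, and it could do so in all three preparations.

Drs2p remains the likeliest source, but you can't conclude that from equal volumes, because the equivalence your argument rests on is unmeasured. Run the eluates you assay on a quantitative stained gel, with a blot for Cdc50p if its diffuse band is hard to measure, and compare rates at matched amounts of Drs2p. If D560N carries comparable Cdc50p and accompanying bands yet still shows no stimulation, you can reasonably assign the stimulated activity to Drs2p.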